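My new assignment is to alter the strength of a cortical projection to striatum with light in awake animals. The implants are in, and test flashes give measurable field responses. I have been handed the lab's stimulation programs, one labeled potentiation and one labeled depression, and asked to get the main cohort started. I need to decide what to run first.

I cannot trust those labels yet. Slice recipes succeed in some awake preparations and are inert in others. For mouse orbitofrontal input to dorsomedial striatum, I would expect almost nothing from theta-burst or 5 Hz, and strong depression from five minutes at 60 Hz. With little evidence and conflicting reports elsewhere, I need a pilot.

I will record half an hour before and after each candidate, calculate each animal's percent change, and subtract the change in time-matched animals receiving only test flashes. Only programs that clearly separate from those controls go forward.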